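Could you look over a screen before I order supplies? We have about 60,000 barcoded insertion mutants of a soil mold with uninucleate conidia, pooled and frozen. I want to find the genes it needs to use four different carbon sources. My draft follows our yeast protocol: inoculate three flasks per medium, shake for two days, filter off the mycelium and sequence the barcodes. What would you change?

Grow the pool on agar and extract DNA from the newly formed conidia. With mycelium from flasks, expect replicate gene scores to correlate at only about 0.1, against roughly 0.6 with conidia from plates. The likely reason is that hyphae never separate and remix, so lucky germlings dominate the biomass.

Revive the library on rich agar with amino acids, nucleobases and vitamins. Divide the fresh conidia among a starting reference, your four test media and a matched glucose control. Once new conidia mature, harvest and mix each replicate separately.

Score each barcode as log2(final relative abundance / reference relative abundance), and average within genes. Require fitness below −1.5 and fitness divided by its standard error below −3, against both the starting sample and glucose. That second comparison removes mutants that sporulate poorly everywhere.

This advice rests on one species, and the cause is unproven, so pilot one carbon source first. Check replicate agreement as well as known pathway mutants, which can drop out even when most scores are noise. Also confirm that all four media allow sporulation.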